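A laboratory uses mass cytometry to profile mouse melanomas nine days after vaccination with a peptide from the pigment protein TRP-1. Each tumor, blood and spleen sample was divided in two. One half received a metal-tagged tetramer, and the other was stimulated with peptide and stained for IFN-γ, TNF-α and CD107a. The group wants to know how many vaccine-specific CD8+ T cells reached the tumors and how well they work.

**1. Can the tetramer cluster serve as the total when calculating the percentage of working cells?**

It is not a safe total. Whatever its tag, a tetramer needs adequate receptor density and affinity, which newly primed, self-reactive tumor cells may lack. Abundant peptide can still draw a little IFN-γ from these T cells, so producers may outnumber binders despite being impaired.

**2. What should be calculated?**

Express both counts as percentages of CD8+ T cells, keeping CD3-low and CD8-low events, and subtract background. Divide the tetramer percentage by the IFN-γ percentage for each tissue. A ratio below one in tumor but near one in blood suggests local tetramer undercounting. Its inverse is not a functional fraction. Evidence for this pattern is narrow, so check each mouse and report both counts, treating neither as complete.

**3. Where would impairment appear?**

Compare IFN-γ intensity, TNF-α coproduction and CD107a among IFN-γ-positive cells across tissues, including spleen because blood can be impaired too. With fresh cells, run tenfold peptide dilutions and normalize to each sample's top-dose plateau. Lower tumor responses at intermediate doses indicate reduced functional avidity.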